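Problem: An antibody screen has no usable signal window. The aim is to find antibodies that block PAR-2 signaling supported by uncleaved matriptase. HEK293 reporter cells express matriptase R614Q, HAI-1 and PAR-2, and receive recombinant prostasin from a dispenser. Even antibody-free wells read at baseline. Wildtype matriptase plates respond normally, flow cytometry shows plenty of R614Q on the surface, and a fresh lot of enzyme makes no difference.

Likely cause: Soluble prostasin is an unsuitable stimulus for zymogen-locked matriptase. R614Q can signal at roughly wildtype strength when the same cells make active, membrane-anchored prostasin. Normal wildtype plates and good surface staining do not rule out this fault, so do not abandon the target as inactive.

Remedy: Replace the dispensed enzyme with a prostasin plasmid, and establish the window before adding antibodies.

1. Grow 250,000 HEK293 cells per coated well for 24 hours in 24-well plates.
2. Introduce 100 ng of plasmid encoding full-length wildtype prostasin. Check that the insert retains its anchoring signal, since constructs made for protein purification often lack it. Codeliver matriptase, HAI-1 and PAR-2 at 100 ng each, serum response element firefly reporter at 50 ng and Renilla at 20 ng. Hold HAI-1 steady, because it curbs basal signaling and favors cleaved matriptase as a target.
3. Test wildtype, R614Q, inactive S805A and no matriptase against each of active prostasin, S238A prostasin and empty vector.
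4. Renew the medium at 18 and 48 hours, withdraw serum overnight, and measure firefly/Renilla. Scale each value to the no-matriptase wells sharing its prostasin condition.
5. Proceed only when wildtype and R614Q both respond to active prostasin and the other combinations stay near baseline.
6. Verify the window in fibroblasts using alkaline phosphatase-tagged PAR-2. At 48 hours after transfection, rinse, collect medium for four hours, and remove the remaining tag with 10 nM trypsin for 20 minutes. Divide released by stripped activity, then by the empty-vector value. R614Q should need prostasin, although wildtype may not.

Cautions: Anchorage is a probable explanation drawn from one overexpressed mutant, and dose and exposure time could contribute. Induction may be modest, so recheck the window after moving to smaller wells. A blocking antibody will not reveal which protease cuts the receptor.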